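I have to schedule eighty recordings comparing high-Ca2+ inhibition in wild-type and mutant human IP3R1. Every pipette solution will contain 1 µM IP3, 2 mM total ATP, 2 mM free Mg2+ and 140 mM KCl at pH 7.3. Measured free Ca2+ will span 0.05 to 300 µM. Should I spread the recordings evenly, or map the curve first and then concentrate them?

Millimolar amounts of a modulator make me hesitate, since a regulatory input held at its ceiling can wipe out a contrast however I allocate the work. In Mg-free solution, 5 mM ATP can do that to an IP3R1 inhibition defect.

But it takes saturating free ATP, and these solutions contain magnesium. With a dissociation constant of roughly 0.1 mM, 2 mM free Mg2+ binds about 95% of the ATP. That leaves around 100 µM, close to the receptor's EC50 of 150 µM, so the saturation isn't there.

I can schedule in the ordinary way, with the solutions unchanged. I'll map both curves first, alternating genotypes within each day, and then use the remaining recordings where wild-type open probability is falling.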